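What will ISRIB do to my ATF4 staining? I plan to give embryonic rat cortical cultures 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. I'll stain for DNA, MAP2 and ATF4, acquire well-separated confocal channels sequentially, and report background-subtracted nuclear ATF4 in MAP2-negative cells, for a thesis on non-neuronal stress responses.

Bleed-through is the standard worry, but sequential imaging of well-separated channels deals with it.

When cell types respond differently to a drug, signal from one can conceal the response of another. In these cultures, neurons can keep most of their ATF4 under ISRIB even though their translation partly recovers. That is unexplained and inconsistent across labs, so people scoring neurons should test for it.

To affect your result, though, neuronal ATF4 would have to enter the measurement, and scoring only MAP2-negative cells leaves it out. The non-neuronal cells respond conventionally at these doses. Go ahead, and expect bright nuclei with thapsigargin alone and clearly dimmer ones with ISRIB.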